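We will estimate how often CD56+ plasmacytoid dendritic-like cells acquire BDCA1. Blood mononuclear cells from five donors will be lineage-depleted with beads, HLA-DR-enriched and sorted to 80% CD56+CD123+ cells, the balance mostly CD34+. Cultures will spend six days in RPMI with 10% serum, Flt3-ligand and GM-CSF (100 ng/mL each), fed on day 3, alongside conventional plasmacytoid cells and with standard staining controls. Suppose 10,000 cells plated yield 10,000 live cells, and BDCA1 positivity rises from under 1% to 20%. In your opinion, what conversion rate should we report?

The count begins with about 8,000 CD56+CD123+ cells and 2,000 others, mostly CD34+. Lineage depletion and HLA-DR enrichment do not exclude blood progenitors, which lack lineage markers and commonly express HLA-DR. Fewer than 100 starting cells carry BDCA1, and about 2,000 do at harvest. The question is which cells produced them.

During culture, the CD56+ cells can remain unchanged, acquire BDCA1, divide or die. The CD34+ cells can also divide and differentiate, and Flt3-ligand with GM-CSF supports their development into BDCA1+ dendritic cells. To explain the entire result, they would need to leave only one positive descendant per starting cell on average. Six days is short for the most primitive progenitors, but committed ones could manage it: a quarter of the contaminants dividing twice and differentiating would suffice. This source is plausibly as large as the whole signal.

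At harvest, dead cells disappear from the live gate, and adherent cells may remain in the well. Recovering 10,000 cells therefore does not show that the original cells persisted, since death of 2,000 targets and a doubling of the contaminants gives the same total. Final staining cannot securely recover ancestry, because CD34 is lost on differentiation and CD56 and CD123 can change. Neither staining controls nor the conventional plasmacytoid culture traces these contaminants.

No conversion rate should be reported from these data, whether 20% or a purity-corrected 25%. The supported statement is that 20% of live cells were BDCA1+ after six days in cultures initially 80% pure, and true conversion could be near zero. A rate requires re-sorting CD56+CD123+CD34−BDCA1− cells to roughly 99% purity, culturing the CD34+ fraction alongside, and ideally adding it back with a distinguishing label. Division tracking with absolute counts, or single-cell cultures, would then separate conversion from expansion.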